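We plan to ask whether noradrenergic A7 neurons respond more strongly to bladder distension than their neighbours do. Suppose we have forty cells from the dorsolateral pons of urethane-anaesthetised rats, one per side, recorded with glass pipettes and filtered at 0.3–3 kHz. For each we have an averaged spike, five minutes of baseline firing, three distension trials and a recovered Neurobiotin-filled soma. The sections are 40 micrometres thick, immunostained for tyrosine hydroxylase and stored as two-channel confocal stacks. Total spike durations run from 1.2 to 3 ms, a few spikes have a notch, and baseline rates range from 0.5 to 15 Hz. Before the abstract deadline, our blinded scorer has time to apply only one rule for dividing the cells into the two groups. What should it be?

You have three kinds of information about each cell: its spike, its firing and its staining. The distension responses are the outcome, so they cannot help define the groups without making the comparison circular.

Spike duration looks convenient, because noradrenergic neurons often have broad spikes. But the recorded width also depends on pipette position and filtering, and a 0.3–3 kHz band reshapes the waveform. A notch can reflect the delay between initial segment and somatic firing, which occurs in many kinds of neuron. Slow firing is no more specific, since it varies with anaesthetic depth and ongoing input, possibly including input from the bladder.

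The filled somata let you examine an enzyme needed to make noradrenaline in the very cells you recorded. Tyrosine hydroxylase also marks dopamine and adrenaline neurons, but their main groups lie away from the A7 region, so that is little cause for concern. With only one cell per side, matching a fill to its recording should also be straightforward.

Could a negative cell look positive? Stained fibres crossing above it could do that in a flattened image, but your stacks separate those fibres from cytoplasm. A bright fill could leak into the other channel, although leakage would copy the whole fill, usually including the nucleus, which true staining spares.

Could a positive cell look negative? Neurobiotin should not ordinarily conceal the enzyme. Antibody can penetrate less well than the reagent revealing the fill, but 40 micrometre sections are generally workable, and an occasional missed cell would tend to blur a group difference.

Have the scorer call a cell noradrenergic A7 when its Neurobiotin-filled soma lies in the A7 region and contains tyrosine hydroxylase staining, and call the rest neighbours. The judgement should be made in single optical planes, requiring cytoplasmic signal above the background at that depth with a spared nucleus. I am confident that this is the soundest rule available, even if it leaves the groups unequal or puts some slow, broad-spiking cells among the neighbours.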